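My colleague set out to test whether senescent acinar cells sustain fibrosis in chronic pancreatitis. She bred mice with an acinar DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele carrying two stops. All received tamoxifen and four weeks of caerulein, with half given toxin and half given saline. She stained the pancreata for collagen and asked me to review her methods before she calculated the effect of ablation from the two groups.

My review was that saline controls cannot separate the intended ablation from damage to ordinary acinar cells. After tamoxifen, Dre has removed one stop across most of the gland. Any read-through of the other could let weeks of toxin kill cells that never expressed p16. That injury would occur only in her toxin group and could mask a benefit. Controls lacking Dre would miss it too.

I recommended repeating the comparison against littermates carrying acinar Dre and DTR without Cre, all given the same tamoxifen, toxin and caerulein. If space allows, she should add Cre-plus-DTR mice and mice with both drivers but no DTR. Otherwise, she should disclose the unmatched p16 knock-in and Cre activity.

The concern rests on slim evidence from liver, with an unproven mechanism. She can test it by putting Dre-plus-DTR mice through the schedule without caerulein, with and without toxin, and scoring acinar death and collagen. If that background approaches the effect she expects, she needs another ablation system.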